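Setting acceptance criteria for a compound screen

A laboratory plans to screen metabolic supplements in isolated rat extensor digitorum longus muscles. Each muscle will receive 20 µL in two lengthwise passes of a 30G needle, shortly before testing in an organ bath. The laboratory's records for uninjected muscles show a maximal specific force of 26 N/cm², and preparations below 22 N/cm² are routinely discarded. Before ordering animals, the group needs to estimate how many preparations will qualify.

Revise the cutoff first, because it could reject most properly injected muscles. Although the needle occupies little of the cross-section, two passes cost roughly 30% of maximal force. The punctures cause this loss, and 20 µL of saline adds nothing detectable. Expect vehicle muscles near 0.7 × 26 ≈ 18 N/cm².

This factor rests on limited evidence, so pilot untreated, needle-only and vehicle muscles with equal handling times. Test at 100–200 Hz, since twitches can conceal the injury. Base the cutoff and the animal order on the vehicle group's mean and spread.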